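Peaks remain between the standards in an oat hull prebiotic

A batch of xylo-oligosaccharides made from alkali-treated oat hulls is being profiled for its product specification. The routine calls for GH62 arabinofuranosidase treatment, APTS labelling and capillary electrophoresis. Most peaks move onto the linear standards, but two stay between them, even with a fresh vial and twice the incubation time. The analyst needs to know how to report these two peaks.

A likely cause is arabinose with a substituted neighbour. When the adjoining xylose carries arabinose or glucuronic acid, GH62 may fail altogether, so further enzyme is unlikely to help. Reporting these peaks as arabinose-free could understate branching.

To find out, treat one fresh portion with GH51 and another with GH62, keeping a third untreated. Give each enzyme a positive control bearing a lone arabinose. Overlay the traces, and avoid inferring size from position, since branches alter migration irregularly.

Report a peak as probable crowded arabinose if only GH51 shifts it, and as probable isolated arabinose if both do. If neither does, arabinose may be missing or capped. Follow up with a GH3 xylosidase able to remove xylose caps, treating a negative result cautiously because neighbours might obstruct it too.

Check that complete debranching yields the expected linear standard. Obtain tandem mass spectra or NMR before putting positions on the specification.

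This behaviour is not established for whole enzyme families, and reports conflict. Qualify your own enzymes with reference compounds of known spacing.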